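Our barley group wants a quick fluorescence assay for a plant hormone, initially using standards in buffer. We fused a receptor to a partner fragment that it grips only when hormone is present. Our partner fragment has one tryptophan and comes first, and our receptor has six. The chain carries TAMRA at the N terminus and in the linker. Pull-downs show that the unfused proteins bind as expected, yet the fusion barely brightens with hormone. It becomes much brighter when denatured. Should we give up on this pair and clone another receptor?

Rejecting the pair now would blame the proteins for what may be a labelling problem. Brightening on denaturation shows that quenching exists, but only the part that hormone releases gives signal. Your two dyes may be quenching each other in both states.

Rebuild with a single N-terminal dye, preferably ATTO520, and put the receptor next, because its tryptophans must touch the dye to quench it. Use about eight flexible residues after the labelling tag and fifteen between domains. Purify through a C-terminal tag.

Read matched amounts without hormone (F0), with saturating hormone (Fsat), with solvent alone, and in 7 M guanidine hydrochloride plus 100 mM DTT (Fden). Judge the sensor by Fsat/F0, since Fden/F0 is only a ceiling. A ceiling near one calls for another dye or position. A high ceiling with a small released fraction, (Fsat − F0)/(Fden − F0), calls for better release, not more quenchers. Confirm saturation with a titration and a four-parameter logistic fit.

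This layout has little testing beyond rapamycin sensors, so read your old construct alongside it.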